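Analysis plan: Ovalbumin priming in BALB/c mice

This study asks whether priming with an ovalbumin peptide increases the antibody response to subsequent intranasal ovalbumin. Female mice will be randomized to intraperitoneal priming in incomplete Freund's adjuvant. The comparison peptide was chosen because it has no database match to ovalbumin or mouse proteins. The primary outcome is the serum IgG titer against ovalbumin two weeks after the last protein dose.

A concurrent third arm will receive adjuvant without peptide, then identical ovalbumin doses. Two arms would be ambiguous, since even a nonhomologous peptide that elicits nothing detectable after priming can depress later titers around threefold. Evidence for this is sparse, so we will measure it and apply no fixed correction.

We will estimate all pairwise differences in log10 titer using ANOVA with Tukey intervals. Success requires the ovalbumin peptide arm to exceed both others. If only the comparison peptide arm falls below adjuvant alone, we will report control suppression. Wide intervals will count as inconclusive.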